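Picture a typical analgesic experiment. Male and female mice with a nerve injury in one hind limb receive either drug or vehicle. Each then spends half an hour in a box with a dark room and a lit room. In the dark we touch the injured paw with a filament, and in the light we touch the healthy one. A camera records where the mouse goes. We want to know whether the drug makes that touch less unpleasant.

Before you look at the drug, confirm that vehicle males and vehicle females each learned to leave the dark. The same protocol can produce avoidance in males and none in females, while their total time in light looks alike. If controls avoid nothing, the drug has nothing to reduce. Average those animals in, and you lose about half of the effect.

So write down this plan in advance. Split the session into six five-minute bins and plot each mouse's percent time in light, by sex and treatment. Avoid cumulative curves, because each point carries the earlier ones. Subtract the first bin from the last to get a shift, which separates learning from starting preference. Fit the bins with a repeated-measures mixed model containing treatment, sex, bin and their interactions. A sex-by-bin interaction argues against pooling, but small groups can easily hide one.

Now judge each sex's controls. They should favor the dark overall and climb toward the light. Examine their mean shift, its confidence interval and how many mice rise. If a sex fails, show its data and call its drug effect inconclusive. Pool only if both pass and behave similarly. Wherever the test works, estimate the drug-minus-vehicle difference in shift with its interval. Significance in controls alone establishes no difference.

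Check crossings for sedation, remembering that they can track time in light. Measure withdrawal thresholds too, since they can reveal relief where avoidance fails, and less avoidance may reflect dulled sensation.

Ideally, pilot each sex with sham and unstimulated controls, and size your groups from that variability. Stronger or more frequent stimulation, or prior training confined to each room, may help, though this needs validating after nerve injury. Evidence for the female failure is thin and its cause unknown. It gives you no reason to drop females or assume they hurt less.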